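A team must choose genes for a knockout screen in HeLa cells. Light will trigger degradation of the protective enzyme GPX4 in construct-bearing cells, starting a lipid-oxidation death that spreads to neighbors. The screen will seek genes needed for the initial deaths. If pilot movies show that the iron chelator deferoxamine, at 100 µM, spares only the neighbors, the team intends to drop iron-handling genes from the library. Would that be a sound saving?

Keep those genes until the pilot includes a second chelator, 2,2′-bipyridyl at 100 µM.

**1. How could the present pilot spoil the screen?**

In HeLa cells triggered this way, 100 µM deferoxamine suppresses spread without preventing the initial deaths, yet bipyridyl blocks both. Trusting deferoxamine alone could remove the very genes the team hopes to find.

**2. What should the revised pilot contain?**

Because the pattern is not uniform across labs, the team should test vehicle and both chelators together in its own cells, with equal solvent and unilluminated controls. It should record which cells bear the construct before light erases their fluorescent tag. It should then draw separate death curves for those cells and their neighbors and compare the areas beneath them.

**3. How does that settle the library?**

Rescue of construct-bearing cells by either chelator argues for a role for iron. If only bipyridyl works, confirm that GPX4 is still degraded and, since bipyridyl binds other metals, that the lipid antioxidant ferrostatin-1 protects at 3–5 µM. With that support, order the library with the iron-handling genes included.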